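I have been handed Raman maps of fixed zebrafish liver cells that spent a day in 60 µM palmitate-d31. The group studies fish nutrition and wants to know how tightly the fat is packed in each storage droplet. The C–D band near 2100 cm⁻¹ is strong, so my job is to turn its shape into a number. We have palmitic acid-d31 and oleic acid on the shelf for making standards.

These spectra arise when cells store labeled saturated chains, which can pack in an ordered state and give a narrow band at low wavenumber. I cannot count on our two acids to reproduce that, whatever their ratio. I will instead mix the phospholipids DOPC and DPPC-d62 at ratios from 0 to 8, dry them, and assign each droplet the best-fitting ratio as an order index. That should cover nearly everything, with loaded droplets close to pure DPPC-d62. Support comes from fixed HeLa cells, so I will first overlay our fish spectra on the standards.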